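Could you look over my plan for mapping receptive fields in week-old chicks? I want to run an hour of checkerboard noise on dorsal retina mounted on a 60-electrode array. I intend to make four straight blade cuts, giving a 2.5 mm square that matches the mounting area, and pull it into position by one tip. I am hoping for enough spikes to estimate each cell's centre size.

Corners of isolated chick retina tend, in bench experience, to start spreading depression, a wave that can suppress light responses across a piece like yours within two minutes. Minor injury triggers such waves, so pulling on a tip is risky too.

Round off all four corners and leave out any folded tissue. Float the piece onto a spoon for transfer, then cut away forceps marks in the chamber. This preparation is workable, although the benefit of rounding alone is unproven. Start your checkerboard once flash responses are steady and you see no advancing milky front.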